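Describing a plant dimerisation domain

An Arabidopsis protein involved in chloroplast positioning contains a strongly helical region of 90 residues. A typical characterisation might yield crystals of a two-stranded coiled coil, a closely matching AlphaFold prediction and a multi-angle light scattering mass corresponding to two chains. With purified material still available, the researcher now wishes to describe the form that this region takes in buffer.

A dimer weighs the same whether its helices lie straight or fold into hairpins. These packings can be so close in energy that crystallisation and AlphaFold both choose wrongly. Therefore, measure shape by size-exclusion-coupled small-angle X-ray scattering. For a single species, the largest distance in the P(r) distribution gives the length. The intensity I at scattering vector q gives the cross-sectional radius through ln[qI(q)] = constant − q²Rc²/2, for qRc below roughly 1.3. Straight chains here predict about 135 Å and 8–9 Å, respectively. Half that length and 10–14 Å point to paired hairpins.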